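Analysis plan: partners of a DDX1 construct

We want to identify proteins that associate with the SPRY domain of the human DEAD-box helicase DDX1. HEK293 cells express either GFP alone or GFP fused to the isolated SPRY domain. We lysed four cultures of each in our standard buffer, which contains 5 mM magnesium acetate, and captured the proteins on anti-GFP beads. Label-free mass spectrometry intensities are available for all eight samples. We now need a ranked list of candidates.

We first considered whether partners could have been released enzymatically during capture. This is a concern when the bait is an active DEAD-box helicase, because magnesium supports ATP turnover, which can dismantle its transient complexes. For such a bait, we would try lysing cells expressing wild-type protein in 1 mM EDTA with no added magnesium or ATP, alongside a condition with magnesium and nucleotide.

Our bait, however, is the SPRY domain alone. It lacks the helicase core, so it has no ATPase cycle to stall. The standard buffer is appropriate, and we will analyze the existing samples as usual.

1. We will confirm that bait recovery is consistent among replicates.
2. We will retain proteins quantified in at least three bait samples and log-transform their intensities.
3. We will test enrichment over GFP with a moderated t-test at a 5% false discovery rate, listing proteins undetected in controls separately.
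4. We will rank significant proteins by enrichment and check the leading candidates by reciprocal immunoprecipitation and pull-downs with the purified domain.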